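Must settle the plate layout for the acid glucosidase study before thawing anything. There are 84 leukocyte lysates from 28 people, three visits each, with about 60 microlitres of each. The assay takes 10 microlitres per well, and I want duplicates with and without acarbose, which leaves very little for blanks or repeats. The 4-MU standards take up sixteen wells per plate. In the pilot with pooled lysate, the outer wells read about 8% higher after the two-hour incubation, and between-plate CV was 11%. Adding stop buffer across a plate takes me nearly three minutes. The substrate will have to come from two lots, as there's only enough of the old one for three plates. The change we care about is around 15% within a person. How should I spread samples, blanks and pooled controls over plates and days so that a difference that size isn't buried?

Run seven plates of four people each, with all three visits from a person on the same plate. The 11% between-plate variation and any lot difference then largely cancel from within-person changes.

Incubate reactions only in the inner 60 wells: 48 for samples, eight for two sets of pooled control (duplicates with and without acarbose), and four for substrate blanks. Keep each person's wells close together, randomise visit positions and balance any study groups across plates.

Put the sixteen standards in the outer ring after incubation, along with one blank per lysate, made by adding stop buffer before substrate. That uses 50 microlitres per lysate, so save an aliquot for protein if needed. Fill the eight unused outer wells with water, seal well and incubate on a prewarmed block.

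Add substrate and stop buffer in the same order at the same pace, ideally by multichannel. Otherwise, three minutes introduces up to 2.5% drift.

Run three plates on the old lot and four on the new, at two or three plates a day, thawing only that day's samples. Freeze the pool in single-use aliquots and compare both lots on it beforehand.

Rehearse one plate with pool alone, aiming for a within-plate CV below 5%, since there's no lysate for full repeats. Analyse log activity with person as a blocking factor.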